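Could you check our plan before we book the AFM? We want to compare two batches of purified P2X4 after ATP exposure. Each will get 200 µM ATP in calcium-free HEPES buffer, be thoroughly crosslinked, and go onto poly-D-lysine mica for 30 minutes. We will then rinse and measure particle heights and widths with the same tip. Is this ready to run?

An adhesive coating under a protein that changes shape always makes me pause. A surface that grips a molecule can hinder its movement, and a charged one can capture its ligand. Probably for one or both reasons, working P2X4 on polylysine needs about 1 mM ATP and minutes to respond, though it takes only seconds when loosely adsorbed.

For that to matter, however, the receptor has to be on the coating while it is trying to respond. Yours meets ATP in solution and is crosslinked before it touches the mica, so there is no response left for the surface to delay. Firm attachment simply makes the fixed particles easier to measure. Go ahead with poly-D-lysine, depositing and rinsing both batches as planned.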